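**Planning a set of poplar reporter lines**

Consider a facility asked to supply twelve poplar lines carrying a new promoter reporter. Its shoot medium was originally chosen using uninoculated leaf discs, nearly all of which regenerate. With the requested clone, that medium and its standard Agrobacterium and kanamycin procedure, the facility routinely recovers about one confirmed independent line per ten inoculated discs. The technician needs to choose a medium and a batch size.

Good regeneration from uninoculated tissue can mislead when it is the only evidence for a medium, since infected cells under selection may need different hormones. That circumstance calls for testing several auxins in small dose increments under selection, each continued through shoot formation. Here, however, the facility already obtains transgenic lines from the same clone and procedure, so another screen is unnecessary. The technician should keep the standard medium and calculate from its established transformation rate. Twelve lines require about 120 discs on average, and preparing about 180 gives a reasonable margin.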